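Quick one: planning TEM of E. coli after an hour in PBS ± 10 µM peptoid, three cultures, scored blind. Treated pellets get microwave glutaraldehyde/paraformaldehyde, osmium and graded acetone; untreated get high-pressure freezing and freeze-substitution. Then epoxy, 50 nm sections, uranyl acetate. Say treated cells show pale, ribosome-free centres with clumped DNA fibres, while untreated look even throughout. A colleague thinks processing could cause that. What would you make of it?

The colleague's suggestion turns on whether processing can produce this particular appearance, and whether it acts equally on both groups. Here every treated sample is chemically fixed and every untreated sample is frozen, so peptoid exposure and preparation method cannot be separated. Blind scoring and three cultures would only establish that the difference is reproducible.

During conventional preparation, aldehydes and osmium disturb the cell's ionic balance while stabilising DNA poorly. Solvent dehydration then collapses the DNA into coarse fibres, leaving a pale, ribosome-free central space. Microwaves speed fixation but do not reliably prevent this. High-pressure freezing immobilises the contents within milliseconds, and freeze-substitution removes water in the cold, so the nucleoid stays finely dispersed and the cytoplasm looks much more even. The expected artefact therefore matches the observation in both appearance and direction, and is large enough to explain all of it. The epoxy, sectioning and staining are shared and are unlikely to create the difference.

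A real effect remains possible, since a cationic peptoid that enters cells could aggregate DNA and ribosomes. However, untreated E. coli routinely show pale centres with clumped fibres after chemical fixation, so these features cannot distinguish such an effect from ordinary processing.

The likeliest reading is that the colleague is right, and the images would provide no evidence for or against peptoid-induced condensation. Both groups should be prepared identically after the same hour in PBS, preferably by high-pressure freezing and freeze-substitution. If freezer access is limited, both can be chemically fixed, with the untreated cells expected to show pale, fibrous centres too. Only a difference that persists within one method should be attributed to the peptoid, and live-cell imaging of the nucleoid with a DNA stain or tagged HU would provide a check that avoids fixation altogether.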